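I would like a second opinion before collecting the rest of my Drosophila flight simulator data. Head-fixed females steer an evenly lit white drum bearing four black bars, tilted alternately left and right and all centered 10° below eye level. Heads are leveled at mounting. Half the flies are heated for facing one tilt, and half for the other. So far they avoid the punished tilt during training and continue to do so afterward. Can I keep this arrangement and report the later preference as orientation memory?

Yes, keep the arrangement and score it in the usual way. Low placement is a concern when patterns appear on a black background. There, patterns at or below eye level can produce almost no memory despite good heat avoidance, and one would start 10° to 20° above the eye's equator.

Your drum is white, so those angles do not carry over. On white, flies tend to fixate best about 10° to 20° below eye level, which is where your bars are. Evidence that memory itself is better there is weak, but you have no reason to raise them. Your bars also share one elevation, so the preference for the lower bar that can arise on white with high and low bars is not an issue.

For each fly, calculate (safe time − punished time)/total time during the heat-off test. Keep the two punishment groups balanced so that any spontaneous liking for one tilt cancels. Report the average with a confidence interval, treating each fly as one observation. A score reliably above zero supports orientation memory.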